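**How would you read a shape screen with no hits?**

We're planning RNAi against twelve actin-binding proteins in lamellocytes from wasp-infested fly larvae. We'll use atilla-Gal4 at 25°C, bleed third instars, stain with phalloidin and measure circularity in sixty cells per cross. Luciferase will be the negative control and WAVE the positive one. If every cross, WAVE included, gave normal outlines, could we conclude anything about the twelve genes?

**Best answer**

Very little. You'd be interpreting an absence of change without knowing that the protein had gone, or that your control could register its going. Silencing that starts late in a cell's brief development may leave enough old protein to do the work. Separately, a control borrowed from another cell type may have nothing to show in yours.

Both apply here. Lamellocytes appear within about two days, and atilla-Gal4 starts only as they differentiate, which probably allows some targets to persist. And although losing WAVE or Arp2/3 deforms plasmatocytes, it leaves lamellocytes looking normal even when the knockdown works. You might discard real regulators, or decide that RNAi fails in these cells, and have grounds for neither.

Switch to Tep4-Gal4. Despite its reputation as a progenitor driver, it is expressed in lamellocytes more strongly than atilla-Gal4 is. Replace WAVE with frl, Rac2 or Cdc42 RNAi, any of which gives stellate cells, and use at least two hairpins per candidate.

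Depletion with this driver is established for Frl and WAVE, so your own targets still need staining where antibodies exist. Trust a normal outline when the lamellocyte has largely lost the signal and the plasmatocytes on the same coverslip have kept it.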